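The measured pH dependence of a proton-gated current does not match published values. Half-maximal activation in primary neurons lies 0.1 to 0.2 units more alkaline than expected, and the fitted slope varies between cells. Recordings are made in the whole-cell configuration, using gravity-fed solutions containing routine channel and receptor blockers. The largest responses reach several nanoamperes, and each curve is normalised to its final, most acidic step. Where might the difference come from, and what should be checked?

The likeliest cause is underestimation of the largest responses, which makes the curve plateau early and shifts its midpoint alkaline. Check these in order:

1. Rundown, typical of ASIC1a, shrinks the final normalising response. Randomise the order, allow 30 to 60 seconds between steps, and normalise to interleaved reference applications.
2. Series resistance compresses large currents, since 3 nA through 10 MΩ loses 30 mV. Compensate by about 80% or reduce the driving force. A shift that grows with amplitude implicates this.
3. Solutions may differ from published conditions. Lower calcium increases apparent proton sensitivity, so match divalents, measure pH at recording temperature, and test without blockers. If these include DL-AP5, switch to 50 µM D-AP5, because the L-isomer potentiates ASIC1a at mildly acidic pH and could shift the midpoint alkaline.

If the shift persists, variable ASIC subunit composition is plausible. PcTx1 sensitivity helps distinguish the populations.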